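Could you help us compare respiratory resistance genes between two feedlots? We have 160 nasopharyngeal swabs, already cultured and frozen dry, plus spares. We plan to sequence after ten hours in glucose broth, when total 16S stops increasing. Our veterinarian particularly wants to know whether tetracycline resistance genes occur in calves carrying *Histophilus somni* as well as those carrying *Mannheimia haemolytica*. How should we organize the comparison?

Settle the harvest time first, because a poorly covered genome can appear to lack genes it carries. *H. somni* can grow from such swabs in air, despite its usual CO₂ and supplement requirements, but tends to peak around 14 hours, some six hours after *M. haemolytica* levels off. Stopping with total 16S could cost you most of its potential reads.

Evidence for that timing is slim, so check it with your spares.

1. Place culture-positive and culture-negative heads separately in 14 mL of brain heart infusion containing 1% glucose. Stir vigorously at 35°C with air-permeable seals.
2. Collect 1 mL pellets initially, then two-hourly from hour 8 until at least hour 16.
3. Measure each species by qPCR, plotting its positives apart from its negatives. Use the joint high point for both feedlots.
4. After sequencing, divide the bases assigned to each species by its genome size to obtain coverage.

Compare gene detection among adequately covered samples, and report missing genes at low coverage as unresolved. Finding a gene in this mixture does not by itself identify its owner.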